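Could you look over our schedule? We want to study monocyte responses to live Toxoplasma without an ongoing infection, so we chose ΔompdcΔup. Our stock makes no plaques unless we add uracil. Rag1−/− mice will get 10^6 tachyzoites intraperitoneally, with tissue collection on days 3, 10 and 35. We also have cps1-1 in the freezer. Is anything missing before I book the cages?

Your day 35 group is unlikely to survive. ΔompdcΔup can multiply in these mice without reverting, probably on host uracil, and your plaque test cannot reveal growth on traces.

Thaw cps1-1, which Rag1−/− mice reportedly tolerate, and find how much uracil each strain needs. Filter fresh tachyzoites, wash twice, infect fibroblasts for one hour without uracil at multiplicity 0.1, and rinse. Give duplicate wells zero uracil or doubling concentrations from 0.25 to 512 µM. After 32 hours, average the parasites in 50 random vacuoles per well. Do three independent runs, then plot the onset and plateau of growth.

Expect onset near 1 µM for your strain, about thirtyfold below cps1-1. If so, switch strains.

Evidence is sparse and no cutoff guarantees safety, so pilot your dose for at least four weeks with wild-type controls and humane endpoints. Track free parasites and infected cells through day 12, reculture with and without uracil, and measure serum IFN-γ, IL-12 and IL-10.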